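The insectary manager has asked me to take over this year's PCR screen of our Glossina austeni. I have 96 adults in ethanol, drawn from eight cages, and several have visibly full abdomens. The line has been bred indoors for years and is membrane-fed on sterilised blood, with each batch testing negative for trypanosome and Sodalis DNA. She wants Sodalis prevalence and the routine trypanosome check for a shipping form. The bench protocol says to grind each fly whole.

A band from a whole fly comes from DNA in either its tissues or its recent meals. In wild catches, swallowed trypanosomes inflate prevalence, reportedly for up to eight days in abdomens but only one in heads, so there I would extract the head and proboscis. Our flies have only ever drunk blood free of both targets, so those full abdomens cannot mislead me. I will grind them whole as written, run the ITS1 and haemolysin PCRs, confirm that negatives amplify with tsetse primers, and recheck Sodalis negatives by qPCR.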